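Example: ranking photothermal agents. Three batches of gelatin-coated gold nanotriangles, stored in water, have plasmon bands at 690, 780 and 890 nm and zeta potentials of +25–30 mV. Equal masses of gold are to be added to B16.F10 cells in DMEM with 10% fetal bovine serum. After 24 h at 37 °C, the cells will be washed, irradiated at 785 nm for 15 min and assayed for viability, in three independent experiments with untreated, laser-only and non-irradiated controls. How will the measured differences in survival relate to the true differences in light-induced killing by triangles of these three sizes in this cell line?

The measured differences should track the true differences in light-induced killing, within experimental scatter. The 780 nm triangles will probably leave the fewest survivors, since their resonance best matches the laser.

Could the medium aggregate the particles and scramble the ranking? Its salts do screen surface charge, which would threaten a colloid stabilised by charge alone. These triangles, however, carry a gelatin layer that keeps the gold surfaces apart, and adsorbed serum proteins generally add further protection. A protein coat typically shifts the band by roughly a few to twenty nanometres, which is small beside the spacing of about 100 nm between batches. All three also share the same coating and medium. Any size-dependent uptake or clustering inside cells is part of how well each triangle really kills these cells.

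Washing removes free particles, and the controls distinguish photothermal killing from laser damage and dark toxicity. Survival relative to each batch's non-irradiated control therefore gives a fair ranking at equal gold dose.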